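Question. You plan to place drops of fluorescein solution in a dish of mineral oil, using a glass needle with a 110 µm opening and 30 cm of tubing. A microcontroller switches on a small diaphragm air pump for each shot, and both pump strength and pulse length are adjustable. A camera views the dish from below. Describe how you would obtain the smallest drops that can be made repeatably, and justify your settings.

Model answer. The pressure source starts from rest at every shot, and it has a barrier to overcome before anything moves. In such an arrangement, much of a brief command can be spent just reaching the barrier. A weak drive approaches it slowly, so small differences between shots decide whether anything happens. Reliability then requires a longer command, which delivers more.

Here the barrier is the capillary pressure of the meniscus, 2γ/R, where γ is interfacial tension and R is meniscus radius. The delay comes from spinning up the motor and pressurising the tubing. This explanation is probable but untested. In practice, turning the pump down gives a stable minimum of about 45–50 nL, which could be mistaken for the limit of the needle.

The smallest repeatable drops come from maximum pressure and pulses of 10 ms or less. I would start there, with no flow restrictor, and expect roughly 25 nL. Holding pressure fixed, I would shorten the pulse in 1–2 ms steps, photograph several drops beside a scale at each step, and calculate V = πd³/6. When shots failed or scatter rose sharply, I would return to the shortest stable pulse and confirm it with fresh drops, expecting a standard deviation near 15%.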